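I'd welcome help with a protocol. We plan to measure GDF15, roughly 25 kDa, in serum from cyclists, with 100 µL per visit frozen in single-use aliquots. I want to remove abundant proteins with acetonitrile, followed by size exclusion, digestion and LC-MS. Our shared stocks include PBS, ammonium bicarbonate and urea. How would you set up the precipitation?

Repeated thawing is the usual concern, but your single-use aliquots take care of that.

I would concentrate on the moment when you split the sample and keep one part. Targets don't always travel where we expect, and the retained part can look perfectly normal without them. People mapping ligand sites on digested membrane complexes can see a normal peak in a centrifuge gradient while a heavily labelled piece sits elsewhere, possibly released by detergent.

For you, the reassuring sight would be an albumin-free supernatant, with GDF15 lying in the pellet and your cyclists appearing to have little. What decides this is a particular, unexplained property of the method: added salt makes small proteins come out at lower acetonitrile percentages.

Dilute with pure water, which lets albumin precipitate while small targets remain dissolved. PBS removes that window, and I'd distrust bicarbonate too, though it is untested. Mix your 100 µL with 100 µL of water and 300 µL of acetonitrile, giving 60%. Don't stop at 50%, where more albumin survives, and leave out urea, since the solvent already loosens protein structure. Sonicate for ten minutes at 20 °C and spin for ten at 12,000 × g.

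The salt evidence is only qualitative, so first try 45–70% in five-point steps on spare serum. Immunoblot GDF15 in both fractions, and take the lowest percentage that retains it while clearing albumin on a stained gel.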